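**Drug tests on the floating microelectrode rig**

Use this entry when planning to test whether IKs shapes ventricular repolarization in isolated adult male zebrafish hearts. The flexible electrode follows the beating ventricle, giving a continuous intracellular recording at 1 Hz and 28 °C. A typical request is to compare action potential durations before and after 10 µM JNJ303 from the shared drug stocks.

1. Choose chromanol 293B. JNJ303 at 10 µM prolongs these action potentials but barely blocks expressed zebrafish Kv7.1/KCNE1, so it cannot identify IKs.
2. Apply 10 µM E4031 for 30 minutes to suppress IKr, then record a new baseline.
3. Add 100 µM chromanol, maintaining E4031. Run time-matched hearts on each drug alone to separate their effects.
4. Compare percentage prolongation with and without E4031. Growth is supportive only, as the expected increase is statistically unproven.
5. Credit IKs when growth, a late delay and zebrafish channel block under voltage clamp agree. Otherwise, report prolongation alone.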